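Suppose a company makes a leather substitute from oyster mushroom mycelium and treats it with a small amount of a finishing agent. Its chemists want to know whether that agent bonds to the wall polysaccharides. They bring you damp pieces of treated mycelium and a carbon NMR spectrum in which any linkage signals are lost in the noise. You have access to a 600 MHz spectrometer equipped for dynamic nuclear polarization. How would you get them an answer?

Most people would soak the pieces in radical solution, reasoning that anything so spongy must let the radical in. But liquid can fill the spaces between hyphae without delivering radical to the polymers inside their walls. Those polymers are closely packed and partly hydrophobic, which is probably why simple mixing can produce no enhancement at all. Leaving the tube over the weekend won't rescue you.

What you need is a mortar. Make up fresh AMUPol at 10 mM in d8-glycerol, D2O and H2O, 60:30:10 by volume. Put 50 microliters on about 5 milligrams of washed, damp material. Now grind it thoroughly, in that liquid, for ten to fifteen minutes. Use a timer, because this step can separate no gain from a gain of around thirty. Square that, and you have about nine hundred times the averaging at stake.

Transfer about 3 milligrams of the wet paste to a 3.2 millimeter sapphire rotor and cool it to around 100 kelvin. Run carbon cross-polarization twice, changing only whether the microwaves are on, and divide the on intensity by the off intensity. Which peaks do you use? Take the anomeric carbons between 99 and 105 ppm, since glycerol can be beautifully enhanced while the wall gets nothing. Measure the buildup time there too. A ratio near thirty and a buildup of three to five seconds suggest well-distributed radical.

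If the wall lags behind the solvent, or builds up slowly with little gain, grind some more. If even the solvent shows no gain, investigate your radical and your microwave source. Book the long search for linkages only after this check.

Bear in mind that support for these numbers is slim, and processed mushroom material may behave differently, so your own ratio is the judge. And since the company cares about structure, compare ordinary spectra of ground and unground pieces.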